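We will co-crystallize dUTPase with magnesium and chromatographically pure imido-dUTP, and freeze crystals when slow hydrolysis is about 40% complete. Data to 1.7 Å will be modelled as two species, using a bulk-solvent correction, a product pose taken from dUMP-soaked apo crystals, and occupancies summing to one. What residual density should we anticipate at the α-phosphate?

Many reviewers would ask about contaminating nucleotide, but your purified stock answers that. My concern is that one species has its form decided before fitting. Signal that a rigid component cannot describe tends to be credited to another, even one that isn't there. NMR fits of fat report an absent crystal form, probably because the fixed curve for the real form leaves a remainder.

Your rigid component is soaked dUMP. In the single dUTPase for which this is established, its phosphate lies about 1.6 Å and 40° from the pose produced by in-line attack. Anticipate a leftover peak opposite the scissile bond, which would tempt you to add a pentacovalent species.

Please derive the reference from your own analogue co-crystals after they have fully reacted. Their product can retain the post-inversion pose although neither magnesium nor leaving group remains ordered. Leave the drops unreplenished for about 3/k, using the measured first-order rate constant, and collect several ages, since crystal and solution rates may differ. Demonstrate loss of the β- and γ-phosphates in omit maps, build the monophosphate without a template, and refine the mixture with that pose.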